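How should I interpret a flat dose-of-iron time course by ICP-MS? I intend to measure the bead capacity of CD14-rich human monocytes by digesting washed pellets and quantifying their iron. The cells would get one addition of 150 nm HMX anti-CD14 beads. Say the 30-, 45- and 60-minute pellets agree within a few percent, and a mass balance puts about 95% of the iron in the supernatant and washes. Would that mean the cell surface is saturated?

No, it would mean that binding had become too slow to see under those conditions. These beads can level off on monocytes at a third to a half of the attainable load, with the very mass balance you describe. The shortfall happens in the incubation tube, so ICP-MS will faithfully measure it along with everything else. Raise the bead dose and the plateau rises, which a true capacity would not do.

The reason is unsettled. Only a small share of the beads may bind well, or crowding may slow further attachment sharply. You can measure capacity without choosing between those ideas.

1. Prepare enough parallel tubes to digest replicates after each of at least four rounds. Put 10^6 monocytes in each, in 100 µL of PBS with 5% BSA.

2. Add 16 µg of beads and incubate for 30 minutes at 4 °C, mixing at 10-minute intervals.

3. Pellet the continuing tubes, resuspend with 48 µg of beads, and incubate as before. Repeat with 16 µg per round from then on. Include a set with a higher dose too.

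4. As each set finishes, bring it to 10 mL and wash twice at 300 × g for 10 minutes. Count the cells, digest them and measure iron. Digest known bead masses with cells for calibration, and include bead-free cells for native iron.

5. Run CD14-negative cells through the identical sequence. The instrument cannot distinguish specifically bound beads from accumulated background or aggregates in the pellet, so subtract this control at every stage.

6. Plot corrected bead mass per cell against round number. It can double or triple before flattening around round three.

Whether one incubation with the same total dose and duration would get you there is still open. Label your original plateau as single-incubation loading, and take capacity from the level that another round and a higher dose both fail to raise.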